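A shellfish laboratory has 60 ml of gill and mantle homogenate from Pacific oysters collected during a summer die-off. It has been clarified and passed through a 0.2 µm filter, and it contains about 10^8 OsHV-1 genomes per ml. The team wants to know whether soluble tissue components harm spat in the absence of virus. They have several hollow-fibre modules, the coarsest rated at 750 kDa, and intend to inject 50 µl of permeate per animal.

Begin with how virus reaches the permeate. A membrane has a spread of pore sizes, so virions wider than its nominal pore may still cross. Call the fraction passing p. With feed concentration C and injection volume V, each animal receives

dose = p × C × V.

The size argument assumes that p is zero. At 750 kDa it can be about 0.05, with infectious particles included. Here, five million genomes would become 250,000.

Mortality levels off at high doses, so both amounts may kill susceptible spat about equally well. Percentage retention therefore cannot select the membrane. The infectivity of the permeate must decide.

It follows that you should start tighter, at 500 kDa. Restore the fractions to their starting volume with virus-free seawater, measure them by qPCR and calculate each dose. Then compare survival after injecting permeate, retentate, feed or seawater. If the permeate remains infectious, refilter it or lower the cutoff.

Support for 500 kDa is limited, so run this check on your own module, remembering that survival cannot prove that p is zero.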